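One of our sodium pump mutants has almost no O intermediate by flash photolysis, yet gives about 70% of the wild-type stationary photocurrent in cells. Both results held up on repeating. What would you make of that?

My best bet is that the mutant still passes through O but no longer accumulates it. The O signal depends on the balance between formation and decay, so slower sodium uptake or faster release can nearly erase it while pumping continues. Below light saturation, even a considerably slower cycle could give 70% of the current.

I'd look first at your existing traces near 410, 525 and 600 nm, normalised to the initial bleach. A longer-lived M with delayed ground-state recovery suggests slow O formation, and raising NaCl from 10 mM towards 500 mM at constant ionic strength, balanced with NMDG, should restore some O. Normal M decay with earlier recovery suggests faster O decay. If the bleach persists after M has gone, scan from 550 to 680 nm, since O may be shifted or in equilibrium with a less red-shifted state. An O that absorbs like the dark state would cancel out altogether.

The next possibility is that the protein behaves differently in your two preparations. If the spectroscopy was done in detergent, repeat it in liposomes or nanodiscs, matching the temperature, pH and intracellular sodium of your recordings. If O returns, use those conditions from then on.

Third, the mutant may now pump protons, though a missing O doesn't establish that. The quickest check is flash photolysis in 100 mM NaCl versus NMDG chloride, alongside wild type. Identical kinetics would suggest that it has stopped using sodium at that concentration. Avoid KCl as the blank, since KR2 can pump potassium weakly and give a small O with it. That is unsettled and may not hold for your pump, so check KCl against NMDG at the same pH and residual sodium. Follow up by replacing pipette sodium and potassium with NMDG, since uptake is from the cytoplasm. If that remains ambiguous, measure light-driven pH changes in an unbuffered E. coli suspension. Sodium pumping gives alkalinisation enhanced by 10 to 30 µM CCCP, whereas proton pumping gives acidification that CCCP abolishes.

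Before interpreting the 70% as turnover, normalise it to surface expression and run a light intensity series. A slow mutant should saturate earlier and fall further behind wild type in bright light.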